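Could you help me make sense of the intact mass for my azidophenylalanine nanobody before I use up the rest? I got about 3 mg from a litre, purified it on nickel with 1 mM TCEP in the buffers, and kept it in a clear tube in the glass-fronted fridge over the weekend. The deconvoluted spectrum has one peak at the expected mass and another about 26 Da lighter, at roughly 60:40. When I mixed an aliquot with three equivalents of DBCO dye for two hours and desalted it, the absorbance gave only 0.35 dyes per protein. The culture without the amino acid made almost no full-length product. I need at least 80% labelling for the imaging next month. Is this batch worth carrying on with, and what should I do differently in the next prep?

Make a fresh batch for imaging and keep this one for pilots. Losing 26 Da fits reduction of the azide to aminophenylalanine, which cannot click, so labelling will top out around 60%. TCEP is the likely cause, although light also damages aryl azides. Your control without the amino acid argues against misincorporation.

Next time, leave out TCEP, DTT and mercaptoethanol, which also spares the nanobody's disulfide. Use fresh amino acid, shield the culture and column with foil, and freeze aliquots in the dark. Check the mass straight after purification, aiming for at least 90% azide. Cells can reduce some themselves, so shorten expression if the lighter peak persists.

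Your 0.35 suggests the click was also incomplete. Try ten equivalents of DBCO dye with about 50 µM protein overnight at 4 °C in the dark, in buffer free of sodium azide. Rehearse on this batch after desalting away the TCEP, and look for the azide peak to disappear. When measuring by absorbance, correct for the dye's contribution at 280 nm.

If you still miss 80%, hydrophobic interaction or ion exchange chromatography can often separate labelled from unlabelled nanobody, and might even rescue this batch.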